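Seeing transcripts for other transmitters in a pool of sorted dopamine neurons, you might conclude that dopamine neurons made them all. But the mouse reporter used for sorting, Pitx3-eGFP, also marks neurons that lack dopamine machinery, and these contribute RNA of their own.

You might equally take all the fluorescence of QUMA-1 in a malaria parasite for four-stranded RNA, as you would in a human cell. Much of it comes from DNA. In each case, a supposedly specific signal has a second source.

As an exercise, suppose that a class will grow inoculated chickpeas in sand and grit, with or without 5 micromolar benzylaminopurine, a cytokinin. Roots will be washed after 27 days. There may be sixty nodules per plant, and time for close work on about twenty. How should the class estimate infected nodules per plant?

The solution starts by noticing that the standard sign, a pink interior, would be used beyond the untreated material in which it works. New conditions can bring new sources of a signal, and the target then gets credit for them all. Here the second source, like the extra neurons or the parasite's DNA, is the pseudonodule, an outgrowth induced by the hormone. Every pink one would add a false infection to the treated group, masking any suppression.

In chickpea, mature pseudonodules can possess pink centres and peripheral vasculature yet hold no rhizobia, so the class must look at cells. Count all structures and draw twenty at random per plant, ignoring colour. Stain central sections with 0.05% toluidine blue at pH 4.4, and look for large cells with dark purple contents, disregarding stained walls. Multiply that plant's count by the fraction showing such cells, and never borrow a fraction from the other treatment.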